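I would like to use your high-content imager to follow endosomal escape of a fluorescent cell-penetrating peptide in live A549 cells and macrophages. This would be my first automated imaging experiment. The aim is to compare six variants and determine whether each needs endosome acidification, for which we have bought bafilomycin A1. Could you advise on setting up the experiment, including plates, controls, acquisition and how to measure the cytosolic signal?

Start with a pilot of one peptide in both cell types. Use black, optical-bottom 96-well plates, seeding about 10,000 A549 cells or 30,000 macrophages the day before and filling the outer wells with PBS. Try 1, 3 and 10 µM peptide for an hour, wash with heparin to remove surface material, and image in phenol red-free medium.

Use confocal mode at 40x, 37 °C and 5% CO2, taking six fields every 30 minutes for four hours at fixed exposure. Segment with dilute Hoechst and a whole-cell stain, exclude puncta with a generous margin, and measure the remaining median intensity. Diffuse nuclear signal is a useful cross-check because nuclei contain no endosomes.

Then compare all six in triplicate on three days. Include untreated, free dye and vehicle wells, plus a dead-cell stain, since leaky cells mimic escape. Report total uptake alongside cytosolic signal.

Add 100 nM bafilomycin an hour beforehand and keep it present. It can leave mild acidity in some cells, so unchanged escape alone suggests only that strong acidification isn't needed. Yours may neutralise fully, but confirm this in each cell type with ratiometric dextran, and use 20 mM ammonium chloride as an independent test, bearing in mind that it also swells endosomes and alters trafficking. Avoid fluorescein on the peptides if possible, because it brightens when endosomes are neutralised.

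If the cytosolic signal is too faint, the chloroalkane penetration assay is a sensitive alternative, although it needs HaloTag cells and retagged peptides.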